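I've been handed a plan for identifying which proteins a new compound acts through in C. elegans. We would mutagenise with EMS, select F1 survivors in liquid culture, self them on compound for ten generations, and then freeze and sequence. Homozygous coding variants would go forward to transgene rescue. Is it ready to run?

Nothing gets saved until long after selection, and meanwhile anything that reproduces poorly loses ground. I remember that gene-edited cells can dwindle in a dish, probably because the delivery reagent hit them hardest.

My poor reproducers would be worms homozygous for damage to an essential gene. That allele would probably be gone by generation ten, taking a clue to the compound's target with it.

It could matter because an F1 can survive as a double heterozygote for recessive loss-of-function mutations, after which one becomes fixed and suffices alone. I don't know how often, but neither true breeding nor single-gene rescue excludes it.

So I'll amend the plan first: freeze the first descendants, sequence them unbackcrossed with the parent, and keep heterozygous calls. After mapping, I'll test every candidate by RNAi in wild type on compound, continuing past the first hit.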